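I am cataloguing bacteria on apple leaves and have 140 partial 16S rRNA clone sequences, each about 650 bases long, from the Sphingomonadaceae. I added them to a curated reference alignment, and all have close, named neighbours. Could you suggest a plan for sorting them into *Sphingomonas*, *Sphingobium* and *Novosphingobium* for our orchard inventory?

Test the references before borrowing their names. When few bases separate genera, small errors in a curated alignment can move branches, and bootstrapping cannot expose them. The freshwater tribe Lhab-A2, for instance, appears to mix *Limnohabitans* with *Polaromonas* relatives. That evidence comes from Comamonadaceae alone, so check whether your family is affected.

1. Export references spanning each candidate group. Add near-full-length sequences from cultured members of every neighbouring genus, including ones you don't expect, such as *Sphingopyxis*.
2. Remove all gaps and realign references and clones together in MAFFT. This matters most, because adding clones to a fixed alignment preserves its errors.
3. Select a substitution model from the data, and build maximum likelihood and Bayesian trees.
4. Repeat with the original alignment, and with everything trimmed to your 650 bases.
5. See whether each reference group holds together. If one splits, find which part your clones join.

Enter a genus where placement stays supported at both lengths after realignment. List the remaining clones as Sphingomonadaceae with their database labels.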